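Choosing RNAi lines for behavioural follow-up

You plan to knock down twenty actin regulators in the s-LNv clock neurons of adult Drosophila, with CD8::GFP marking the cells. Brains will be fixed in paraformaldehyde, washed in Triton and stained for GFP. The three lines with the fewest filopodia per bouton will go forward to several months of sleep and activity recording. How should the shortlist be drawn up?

Rank the lines on freshly dissected, unfixed brains. Mount each in saline and image native CD8::GFP fluorescence immediately, keeping the delay equal across lines. Many thin s-LNv filopodia can disappear from view after fixation and detergent staining, even on a handsome arbor. A low stained count could therefore send you after a line that has plenty. Keep the membrane reporter, since a cytoplasmic one can miss filopodia even in living tissue. Commit to behavioural work only for lines that fall below controls in the fresh preparation.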